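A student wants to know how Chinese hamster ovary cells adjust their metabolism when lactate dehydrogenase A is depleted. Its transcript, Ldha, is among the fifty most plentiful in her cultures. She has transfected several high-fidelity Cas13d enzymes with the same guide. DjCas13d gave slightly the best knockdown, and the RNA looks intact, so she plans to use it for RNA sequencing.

Which fact should decide her enzyme?

Ldha's abundance should. Plentiful targets activate more Cas13d, which then cuts bystander RNAs.

Does intact RNA clear DjCas13d?

No. It can shift hundreds of genes without visible rRNA damage, mimicking a metabolic response.

What should she use?

She should use hfCas13d, which usually gives similar knockdown with far fewer changes. Results differ between labs, so she should check with a co-expressed, untargeted fluorescent reporter. Reproducibly lower signal with the targeting guide than with a non-targeting guide suggests bystander cutting.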